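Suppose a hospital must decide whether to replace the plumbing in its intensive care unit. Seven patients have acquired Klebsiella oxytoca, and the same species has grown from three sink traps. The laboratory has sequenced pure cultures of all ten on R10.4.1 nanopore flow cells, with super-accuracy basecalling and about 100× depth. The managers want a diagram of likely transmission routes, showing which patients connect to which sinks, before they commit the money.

Those connections come from SNP distances, produced by mapping reads and calling variants. Clair3's `--haploid_precise` can mistake genuine SNPs for heterozygous ones and silently discard them, distorting your diagram. Admitting every heterozygous call adds more errors than it fixes, and recounting Clair3's sites misses anything dropped from all carriers. So run BCFtools too, pool both callers' filtered sites, and recount every isolate, assigning N unless both strands show a clear majority. Keep uniquely mapped repeats at normal depth. Mapping is your default, but validate it against Illumina and check borderline links with polished assemblies.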